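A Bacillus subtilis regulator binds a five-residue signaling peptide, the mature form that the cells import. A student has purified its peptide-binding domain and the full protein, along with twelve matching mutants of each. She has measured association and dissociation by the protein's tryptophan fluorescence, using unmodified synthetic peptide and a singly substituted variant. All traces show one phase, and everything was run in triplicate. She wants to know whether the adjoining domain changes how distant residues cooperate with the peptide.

The calculation follows from how binding energies add.

1. For one-step binding, association and dissociation balance at equilibrium, giving Kd = koff/kon. Both rates must describe the same conformation, and these traces offer only one phase to use.

2. The binding free energy is RT ln Kd, with Kd expressed relative to 1 M. Call the constants Kw for the wild-type pair, Kp for the protein mutant, Kl for the peptide variant and Kpl for both changes.

3. The protein mutation alone costs RT ln(Kp/Kw), and the peptide substitution costs RT ln(Kl/Kw). Together they cost RT ln(Kpl/Kw).

4. Independent changes would add. Subtracting the joint cost from the sum therefore gives their coupling, C = RT ln[(Kp × Kl)/(Kw × Kpl)]. A negative C means the pair weakens binding more than additively. State this sign choice, since both are in use.

5. Every constant describes a whole complex, so C also depends on the ligand and any label. That causes trouble when a minimal dye-bearing fragment stands in for a longer partner. Distal couplings can then disappear upon native extension despite similar affinity, and a longer peptide must be tested before crediting a neighboring domain. Here the five residues are the entire natural signal, and the fluorescence comes from the protein. No flanking sequence is missing and no dye is present, so the ordinary comparison can proceed.

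6. For each residue, calculate D = C(full protein) − C(isolated domain).

7. Estimate each coupling's uncertainty from the replicate cycles. Independent errors combine as the square root of the sum of their squares, so two errors of 0.1 kcal/mol give about 0.14 for D. At that precision, differences under roughly 0.2–0.3 kcal/mol carry little weight.

The student can report differences clearly exceeding her uncertainty as effects of the adjoining domain on coupling to the mature pentapeptide.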